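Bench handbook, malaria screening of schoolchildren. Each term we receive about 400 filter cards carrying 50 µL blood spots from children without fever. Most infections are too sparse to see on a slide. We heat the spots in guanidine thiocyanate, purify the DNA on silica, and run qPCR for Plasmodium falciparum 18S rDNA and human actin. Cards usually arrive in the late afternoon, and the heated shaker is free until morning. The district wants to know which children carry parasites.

Parasite and human DNA in the same spot respond differently to long lysis. A night at 65 °C can erase a weak parasite signal while actin improves, making a failed extraction look like an uninfected child.

1. Keep late deliveries dry until morning, so that you can finish in one sitting.
2. Prepare 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, pH 6.0–6.5. Parasite recovery depends on the salt, alcohol and pH.
3. Include a blank to reveal contamination and a spot at about 2,000 parasites/mL to reveal loss.
4. **Shake at 65 °C for one hour, then bind, wash and elute immediately.** Nobody knows exactly when the loss begins.
5. If the positive spot fails, repeat the negatives from fresh spots, whatever actin shows.

The evidence comes from cultured parasites in one laboratory, so check field material yourself. Compare any change with the one-hour lysis on at least three low-density spots in duplicate, using parasite recovery ≈ 2^(reference Ct − new Ct).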